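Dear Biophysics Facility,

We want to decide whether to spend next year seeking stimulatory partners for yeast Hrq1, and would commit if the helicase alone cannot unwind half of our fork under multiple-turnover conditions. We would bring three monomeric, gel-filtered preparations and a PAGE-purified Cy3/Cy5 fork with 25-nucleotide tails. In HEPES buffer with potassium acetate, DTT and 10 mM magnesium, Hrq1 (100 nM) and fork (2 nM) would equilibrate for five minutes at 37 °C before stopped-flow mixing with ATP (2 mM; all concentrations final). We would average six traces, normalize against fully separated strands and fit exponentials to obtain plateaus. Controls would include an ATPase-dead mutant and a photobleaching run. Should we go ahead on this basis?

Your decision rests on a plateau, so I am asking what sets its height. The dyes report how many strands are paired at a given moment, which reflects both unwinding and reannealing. Spontaneous reannealing should be fairly slow at 2 nM, so what remains untested on the unwinding side? Your controls cover bleaching and ATPase-independent signals, but every reaction starts from enzyme that has waited on DNA without ATP. I could not predict from principles that this matters. Measurements on Hrq1 indicate, however, that letting it meet ATP first can roughly double the plateau, even for monomers. The evidence is narrow and the cause unknown, but that difference could reverse your decision.

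Before committing, I would compare your order with one in which Hrq1 spends five minutes at 37 °C with ATP and magnesium and is then mixed with the fork. Keep final concentrations and controls identical, and apply your threshold to the higher plateau.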